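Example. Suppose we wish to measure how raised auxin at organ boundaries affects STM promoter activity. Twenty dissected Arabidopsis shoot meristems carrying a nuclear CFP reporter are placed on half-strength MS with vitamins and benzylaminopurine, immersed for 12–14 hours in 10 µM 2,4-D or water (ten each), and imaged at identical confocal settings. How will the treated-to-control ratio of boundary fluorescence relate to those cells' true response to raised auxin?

Your comparison depends first on whether the treatment raises auxin in the boundary cells. PIN1 transport normally drains auxin from them, so if little entered, an unchanged signal could be mistaken for insensitivity. However, these apices are dissected and immersed, the cells lie at or near the surface, and 10 µM for 12–14 hours is a large, sustained dose. In addition, 2,4-D is exported much less efficiently than natural auxin, so the boundaries cannot readily clear it. Uptake would have to be extremely poor for them to stay depleted, which is unlikely here.

The other consideration is that CFP reports accumulated expression. Protein made before treatment persists, so fluorescence lags behind the promoter, particularly when activity falls. As a rough illustration, if half the pool is replaced during treatment, halving transcription gives a ratio near 0.75 and doubling it gives about 1.5. An overnight exposure should therefore reveal a substantial, sustained change, although a small or brief one could be missed.

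You can read the ratio as a real response of boundary cells to raised auxin, smoothed over the treatment period. A value below one indicates reduced STM promoter activity, and a value above one indicates increased activity, with the underlying transcriptional change probably larger than the fluorescence change. A value near one most likely means that the promoter responded little over those hours, and would give you no particular reason to suspect failed delivery.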